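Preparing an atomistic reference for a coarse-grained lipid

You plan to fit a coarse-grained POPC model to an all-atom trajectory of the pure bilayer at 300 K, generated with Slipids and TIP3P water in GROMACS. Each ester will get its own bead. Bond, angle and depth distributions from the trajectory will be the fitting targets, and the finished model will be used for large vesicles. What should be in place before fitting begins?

A hasty fit to the 2020 Slipids update would train the two ester beads to sit at the same depth, and would take its chain targets from a bilayer with poor sn-1 order. In pure POPC at 300 K, the update has both features, alongside its improved headgroup and glycerol order. Its area per lipid matches the original's, so the reference would pass a routine area check.

**What to do.** Generate the reference with the original POPC parameters. They reproduce experimental sn-1 order and thickness better, and they place the sn-1 ester deeper. That arrangement is expected on structural grounds, rather than from direct comparison with measured depths. Set both cutoffs to 1.4 nm and enable Verlet lists, particle-mesh Ewald and dispersion corrections. The original performs similarly at a cheaper 1.2 nm, but at 1.0 nm you would be fitting to an inflated area.

**What to document.** The original gives less accurate headgroup and glycerol order and misrepresents splitting at g1. Splitting at sn-2 C2 and C3 is wrong in either version. Record these limits with the finished model.

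**Possible causes.** The glycerol refit may alter how the sn-1 chain leaves the backbone, though this is only a hypothesis. A faulty or misassigned torsion near that ester, in the release or in an individual topology, could be responsible instead. Using the original avoids the defect under either explanation.

**If you want to use the update.**

1. Run a solute-free bilayer with each version for about 200 ns, keeping all settings the same.
2. Before mapping to beads, calculate per-hydrogen order parameters and compare each segment with NMR at 300 K.
3. Look for a mean absolute sn-1 error of about 0.03 instead of 0.01, hydrogens on sn-1 C2 or C3 more than 0.02 apart, or equal mean ester depths. Any of these is a warning, although none identifies the cause.
4. If both versions fail, audit the topology, settings, sampling and analysis. If the update passes, keep it. If the original alone passes, fit your beads to the original.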